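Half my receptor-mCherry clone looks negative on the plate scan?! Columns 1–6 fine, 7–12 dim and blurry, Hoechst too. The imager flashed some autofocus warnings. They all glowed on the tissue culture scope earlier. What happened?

Most likely the imager lost focus over columns 7–12, and your clone is fine. Losing receptor expression wouldn't make the Hoechst dim and blurry too, and the autofocus warnings fit. The quickest check is to focus manually on a bad well using Hoechst, then switch to mCherry at the same exposure as a good well. If both come back, you just need to rescan.

The likeliest cause is a tilted plate, with one end resting on the lip of the holder and beyond the autofocus search range. Next is condensation, dried medium or a fingerprint underneath. Wipe the bottom with lens tissue and 70% ethanol, let it dry, and reseat the plate flat. If you used a water immersion objective, check its water supply too, since running dry partway through gives the same picture.

If it still fails, check that the plate definition matches your exact plate, especially bottom height and thickness, and widen the search range to allow for warping. You can also rotate the plate 180 degrees and scan a few wells from each half, remembering that the well labels will be reversed. Blur that stays on the same side of the stage points to the holder or instrument, while blur that follows the wells points to the plate or its contents. In that case, check those wells for low liquid or lifted cells in brightfield.

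Before the full rescan, test the four corners and a centre well. If the hardware autofocus keeps struggling, use image-based focusing on Hoechst, or take a z-stack of five to seven planes, about 3 µm apart at 20x, around a manually set focus. Live cells should wait in the incubator while you adjust things.

Rescan the whole plate with one set of settings and discard the first measurements, because defocus distorts both intensity and segmentation. I'd only question the clone if mCherry is still missing from cells with sharp, bright nuclei.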